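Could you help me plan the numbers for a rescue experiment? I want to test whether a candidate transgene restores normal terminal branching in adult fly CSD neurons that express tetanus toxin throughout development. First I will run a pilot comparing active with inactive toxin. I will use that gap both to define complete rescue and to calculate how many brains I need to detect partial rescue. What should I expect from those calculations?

Expect both calculations to inherit any shift in your control. The inactive toxin can slightly alter branching in the CSD neuron. The evidence is sparse, and the size, direction and cause are all unsettled. If it moves terminals the same way as the active toxin, your gap will understate the real deficit. You would then overstate the fraction rescued and plan your sample around the wrong difference.

Here is what I would do.

1. Add one pilot cross with the same driver and reporter but no toxin, and keep both toxin crosses.
2. Rear them together and count terminal branch points blind in singly labeled neurons, separately from dendrites.
3. Estimate all three pairwise differences with confidence intervals.
4. Define the fraction rescued as (rescued mean − active mean) / (reporter-only mean − active mean).
5. Base the sample size on the smallest fraction of that deficit you care about, allowing for the pilot's uncertainty.

The two controls may well agree. Unless their interval rules out every shift that would affect your claim, carry both into the rescue experiment.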